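A flask of engineered malaria parasites can grow well while its nutrient transport is already faulty. Such cultures serve as controls for others in which a transport protein is switched off. Their own defect, possibly due to incomplete expression, makes the protein look dispensable until someone measures the unmodified parent.

Fruit fly larvae carrying an inactivated nerve-silencing toxin are also presumed normal. Yet they can be less attracted to pheromones, perhaps through indirect toxicity, which makes the deficit in truly silenced larvae look smaller. The mechanisms may differ, but both reference groups start partway towards the experimental result.

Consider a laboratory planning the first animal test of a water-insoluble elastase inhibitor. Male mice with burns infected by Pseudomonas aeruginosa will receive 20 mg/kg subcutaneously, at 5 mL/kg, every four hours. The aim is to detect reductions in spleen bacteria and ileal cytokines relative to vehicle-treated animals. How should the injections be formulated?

The formulation will define what counts as untreated, and any improvement it causes leaves less for the drug to demonstrate. Mice given the customary 5% DMSO/40% PEG400 would resemble those faulty parasites and larvae. As it happens, PEG400 inhibits this bacterium at about 35%, and the mixture can lower organ counts and inflammation without being injected near the infection. The inhibitor would be underrated.

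A third, untreated group would expose the problem, as it does in flies, but neither it nor a matched control would recover the masked benefit. The vehicle must be picked for biological inactivity before dissolving power. Try 4 mg/mL of compound in 10–20% w/v aqueous sulfobutylether-β-cyclodextrin, checking pH, tonicity and concentration after filtration. This vehicle needs vetting too, with growth curves and an infected-mouse pilot against saline on the intended schedule. Use it only if its effects are small relative to those expected of the drug, and include both controls in the final study.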